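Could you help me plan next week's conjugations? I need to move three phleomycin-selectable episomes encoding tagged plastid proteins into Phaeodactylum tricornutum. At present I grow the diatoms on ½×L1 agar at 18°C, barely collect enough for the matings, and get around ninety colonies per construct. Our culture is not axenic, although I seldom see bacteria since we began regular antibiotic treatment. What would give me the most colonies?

Exconjugant counts depend on the medium the diatoms grew on before they met the donor. Adding 5% LB to your growth agar should give about double the cells, with about double the colonies from the same number of them. Pooling more of your current plates would solve only the cell shortage. Your few bacteria need not deter you.

1. Spread the diatoms on ½×L1 agar with 5% LB and keep them lit at 18°C for four days.
2. Confirm by microscopy that bacteria remain scarce, then adjust to 5 × 10⁸ diatoms/mL.
3. Pellet 50 mL of donor at OD600 0.8–1.0 and take it up in 600 µL SOC.
4. Combine 200 µL of each suspension on the same LB-containing agar, and leave for 90 minutes in darkness at 30°C.
5. Return the plates to growth conditions for two days, then select for 7–10 days on ½×L1 with 20 µg/mL phleomycin, alongside a no-donor control.

The gain is documented in only one strain, so run one construct with equally dense cells from your old medium too.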